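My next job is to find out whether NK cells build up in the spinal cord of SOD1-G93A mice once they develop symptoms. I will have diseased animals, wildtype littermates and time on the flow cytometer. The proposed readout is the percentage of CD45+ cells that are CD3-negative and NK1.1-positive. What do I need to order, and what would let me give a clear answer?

A bigger percentage would not settle it, because nothing in that definition requires a lymphocyte. In these diseased cords, NK1.1 staining is more frequent among microglia and other myeloid cells than in wildtype, with one antibody set if not others. Labs don't all get the same answer, so I need to see what happens with my reagents.

I'll order CX3CR1, F4/80, CD11b and CD49b. I'll use Fc block and a viability dye too, although the staining can survive both. For background I need NK1.1 fluorescence-minus-one and isotype tubes, and I'll take a spleen for a real positive.

The plot that matters most is the backgate. Where do my live, single CD45+CD3−NK1.1+ events sit in each genotype? If very few land among CD45-intermediate CX3CR1+ or CD45-high F4/80+ cells, I can drop this worry. If plenty do in either group, I'll start by cutting them out and recounting, however dim their NK1.1. I mustn't just cut everything CD11b+, or mature NK cells go too.

I'll call it an NK increase only if it is still there in the nonmyeloid CD49b+ cells.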